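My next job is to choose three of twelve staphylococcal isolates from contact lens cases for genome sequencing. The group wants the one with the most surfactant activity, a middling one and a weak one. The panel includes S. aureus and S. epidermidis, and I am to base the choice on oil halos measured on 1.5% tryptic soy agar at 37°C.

Everything we read into those genomes will depend on my labels, so I need to know what "most" means. On this medium, an S. aureus strain can lose to S. epidermidis on halo width and still have the most active extract. I can't assume our isolates do that, but if they do, my "middling" pick could be the extract leader.

So I need drop measurements before I order any sequencing. I'll plate three independent cultures of each isolate in parallel and read halos at 24 hours. For extracts, I'll rinse unsprayed 18-hour colonies and vortex them for 10 seconds in 500 µL of sterile water. I'll add density-matched suspensions of unrinsed 24-hour colonies to see whether handling matters. Then I'll set 20 µL drops on Parafilm M next to water and 1% SDS, and see which are widest at one minute.

I have no grounds to call either ranking true production. If they agree, I'll choose as planned. If their leaders differ beyond replicate scatter, I'll sequence both, labeled by assay, plus the isolate that is weakest across the two.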